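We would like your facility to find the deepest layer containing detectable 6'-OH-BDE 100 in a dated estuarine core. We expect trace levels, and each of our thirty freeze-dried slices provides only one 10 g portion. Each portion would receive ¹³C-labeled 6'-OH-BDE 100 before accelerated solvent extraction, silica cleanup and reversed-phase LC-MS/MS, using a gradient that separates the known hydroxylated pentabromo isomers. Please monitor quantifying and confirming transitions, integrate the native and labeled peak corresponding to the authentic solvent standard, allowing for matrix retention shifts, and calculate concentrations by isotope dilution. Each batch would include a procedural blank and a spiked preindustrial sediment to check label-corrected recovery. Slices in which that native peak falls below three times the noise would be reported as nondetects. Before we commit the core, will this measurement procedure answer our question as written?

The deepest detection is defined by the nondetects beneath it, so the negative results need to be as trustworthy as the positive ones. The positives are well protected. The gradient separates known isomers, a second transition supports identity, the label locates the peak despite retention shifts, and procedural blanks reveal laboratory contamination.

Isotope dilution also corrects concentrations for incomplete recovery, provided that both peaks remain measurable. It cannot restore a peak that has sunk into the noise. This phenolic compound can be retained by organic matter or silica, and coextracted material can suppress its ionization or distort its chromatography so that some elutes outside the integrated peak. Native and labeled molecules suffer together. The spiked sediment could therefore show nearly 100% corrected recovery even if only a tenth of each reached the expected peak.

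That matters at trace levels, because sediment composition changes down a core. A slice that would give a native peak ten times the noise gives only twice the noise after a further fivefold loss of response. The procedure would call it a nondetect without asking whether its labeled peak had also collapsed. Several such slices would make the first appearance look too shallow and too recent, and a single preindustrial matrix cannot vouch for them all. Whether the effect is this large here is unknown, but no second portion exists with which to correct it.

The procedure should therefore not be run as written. The main change concerns a further loss, found experimentally for this particular congener and not evident from the method description. Both native and labeled 6'-OH-BDE 100 partly convert into an unidentified isomer that elutes slightly earlier in the same transitions, and accelerated solvent extraction enhances the conversion. Integrating only the peak matching the standard would discard that signal and could turn a trace detection into a nondetect. The evidence is limited, and the fraction converted is not established.

Before any slice is used, an extracted spike of spare sediment should be compared with a solvent standard to locate the product and estimate its share. In every subsequent injection, the pair should be located from the labeled channel, and parent and product areas summed in each channel, including for standards and blanks. Native peaks count only if they coelute with their labeled counterparts and show the confirming transition. The product position must be read even when the parent is absent, with detections resting on it alone flagged.

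The core can then be committed, with each nondetect carrying a detection limit derived from that slice's own labeled response.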